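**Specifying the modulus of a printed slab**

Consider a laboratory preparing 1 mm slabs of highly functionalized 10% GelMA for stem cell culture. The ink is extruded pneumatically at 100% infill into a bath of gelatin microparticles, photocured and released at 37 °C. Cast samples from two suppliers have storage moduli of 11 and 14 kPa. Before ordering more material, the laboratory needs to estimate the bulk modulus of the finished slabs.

The customary approach discounts the cast modulus about threefold for dilution and porosity, which badly understates the loss. Bath particles are thought to enter the ink and melt out, so even a completely filled toolpath yields a porous gel. Expect softening of more than an order of magnitude, and plan with this relation:

Printed G′ ≈ cast G′ ÷ (15 to 20).

Both inks then fall around 0.5–0.9 kPa, or possibly lower. The choice of supplier matters much less than the decision to print in a bath.

Because this rough factor has limited support, it should be replaced by measurement. Prepare about three independent print batches, noting extrusion pressure, since prints vary more than castings. Test 8 mm punches of released prints and matching castings on sandpaper-faced parallel plates at 37 °C, 1% strain and 0.1 rad/s. Use the measured ratio thereafter, and redetermine it for any new supplier, lot or bath. Repeat the measurement during culture, because vigorously growing cells can soften constructs further within a week.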